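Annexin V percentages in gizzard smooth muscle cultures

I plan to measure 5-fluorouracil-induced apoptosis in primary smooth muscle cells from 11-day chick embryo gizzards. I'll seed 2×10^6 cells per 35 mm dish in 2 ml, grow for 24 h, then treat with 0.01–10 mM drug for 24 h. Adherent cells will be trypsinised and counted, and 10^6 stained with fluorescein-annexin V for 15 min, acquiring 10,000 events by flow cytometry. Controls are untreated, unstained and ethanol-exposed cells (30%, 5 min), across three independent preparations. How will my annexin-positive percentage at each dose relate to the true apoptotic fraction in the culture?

Annexin V binds phosphatidylserine, in the presence of calcium, once it appears on the outside of an apoptotic cell or becomes accessible through a damaged membrane. Adherent cells undergoing apoptosis also shrink, round up and detach, so over 24 hours many of them end up in the medium. Harvesting only the attached layer therefore selects for survivors.

Your percentage will describe the cells still attached, and will tend to underestimate apoptosis in the whole culture, most severely at the doses that kill most. As an illustration, if 40 of every 100 cells are apoptotic and 30 of those have detached, you will measure 10 out of 70, or 14%, against a true 40%. The dose-response curve could flatten or even turn downwards. Staining a fixed 10^6 cells does not restore the missing ones, and the brief ethanol control only shows that the stain works.

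At low doses the error could run the other way, because trypsinisation damage and necrosis also give annexin-positive cells. The untreated control estimates the handling background, but cannot correct for detachment.

Collect the medium and rinse from each dish, pool them with the gently trypsinised cells, and then count and stain. Change the medium when adding drug so that cells which never attached are excluded. Add propidium iodide to separate early apoptotic cells from late apoptotic or necrotic ones, and report total cell recovery, since fully fragmented cells will still be missed.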